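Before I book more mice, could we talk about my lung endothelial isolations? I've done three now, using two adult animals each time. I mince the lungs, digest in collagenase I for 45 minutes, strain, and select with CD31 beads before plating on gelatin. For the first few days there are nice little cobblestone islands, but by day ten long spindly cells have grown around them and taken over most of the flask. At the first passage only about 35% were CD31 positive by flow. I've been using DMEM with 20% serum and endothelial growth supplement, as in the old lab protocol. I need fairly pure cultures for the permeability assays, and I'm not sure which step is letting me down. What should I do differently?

Most likely fibroblasts are surviving your single selection and outgrowing the endothelium. Add a second sort with ICAM-2 (CD102) beads around days five to seven, before they take over. Try this on any remaining cultures before booking mice.

Clumps carry fibroblasts through the first sort, so add DNase, triturate well, strain at 40 µm and wash the beads five times. Include about 100 µg/ml heparin with the growth supplement, or switch to EGM-2 MV. Pups around a week old also give better-growing cells, if age doesn't matter.

Check CD31 straight after sorting, using Accutase and a different antibody clone to avoid falsely low readings. Low purity then points to carryover. If pure cultures still turn spindly, suspect mesenchymal transition and try 5 to 10 µM SB431542, withdrawing it before assays. Aim for over 90% purity, and use passages two to three.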